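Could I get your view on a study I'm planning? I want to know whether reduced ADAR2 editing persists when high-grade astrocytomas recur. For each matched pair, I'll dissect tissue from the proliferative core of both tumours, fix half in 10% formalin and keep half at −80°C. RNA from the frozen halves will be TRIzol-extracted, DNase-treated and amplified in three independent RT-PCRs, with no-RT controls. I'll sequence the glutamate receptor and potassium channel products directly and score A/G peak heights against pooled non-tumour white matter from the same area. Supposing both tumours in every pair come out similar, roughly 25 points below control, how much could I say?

Sequencing reads inosine as G, so G/(A+G) at each site estimates the edited fraction of all the transcripts in that piece of tissue. Peak heights are usually good to roughly five points, which makes a 25-point deficit comfortably measurable, and your replicates and no-RT controls cover amplification noise and genomic DNA.

Because it's an average, I'd think about normal brain caught in a relapse specimen. That would add well-edited RNA and pull the value towards the control, so it could fake a recovery. But you're sampling the cores, and your supposed relapses show no recovery. Any admixture would mean that the tumour's deficit is somewhat larger than you measured.

So you could say that reduced editing at these ADAR2 sites is present at diagnosis and persists at recurrence in every patient examined, at a similar level in the sampled tissue. Report each site's paired values against the white matter pool, along with the number of pairs. That answers your question about persistence, though whether underediting helps drive recurrence is a separate experiment.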